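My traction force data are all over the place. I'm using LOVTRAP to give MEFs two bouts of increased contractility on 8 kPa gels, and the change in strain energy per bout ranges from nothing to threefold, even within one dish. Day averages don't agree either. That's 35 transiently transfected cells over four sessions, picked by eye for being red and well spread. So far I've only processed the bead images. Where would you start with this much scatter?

Start with the red channel. My best bet is that cells release very different amounts of cargo, because transient transfection varies both expression and the anchor to cargo ratio. A bright cell with too little anchor may already be contracted in the dark and have nothing more to give.

For each cell, measure background-subtracted brightness, mitochondrial enrichment before light, and the cytosolic rise per bout, if you recorded it. Plot the traction response against each, coloured by session. Then check these:

- Compare the two bouts. Agreement within cells points to expression or cell state, while random disagreement suggests measurement noise. A weaker second bout suggests incomplete recovery, so check in each cell that cargo returned to mitochondria between bouts. Plain TOM20-LOV2 can aggregate and recapture poorly. If yours does, inserting moxBFP with flanking coiled-coil linkers between TOM20 and LOV2 may help, though not in every cell.
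- Plot absolute change against baseline strain energy. Small baselines inflate fold changes, and strain energy scales with displacement squared, so also look at RMS traction.
- Check cell-free regions for apparent displacement. Correct drift, reject defocused frames, and use one regularisation setting throughout.
- If days still differ at matched release, check gel stiffness, coating, time since plating and blue power at the sample.

Next time, select cells within a fixed brightness window with clear mitochondrial localisation, record ten minutes of baseline, and include a Zdk-only control. Make sure bead imaging uses no blue light, and treat sessions as your replicates. If release explains the scatter, a sorted stable line will help more than extra transient cells.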